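Antibody staining is used to judge how much HIV-1 capsid remains in a cell's nucleus. A coat of host protein hides the capsid there, so faint staining mimics loss until the sample is unmasked. Any binding assay reports only the sites that its probe can reach.

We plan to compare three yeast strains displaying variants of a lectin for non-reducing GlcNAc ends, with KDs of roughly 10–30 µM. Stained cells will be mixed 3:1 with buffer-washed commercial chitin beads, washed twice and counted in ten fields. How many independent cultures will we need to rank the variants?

Replication helps only if there is a signal, and a probe restricted to one site gives little when that site is out of reach. Here the lectin is the probe, and crystalline packing probably hides the sparse chain ends as the coat hides capsid. All three strains could sit at background and be declared equivalent, however many cultures were grown.

Untreated beads apparently offer too few ends for a cell to grip several at once. With no coat to displace, the remedy is to cut new ends by partial chitinase digestion. Schedule a pilot with mixed endo- and exochitinases, provisionally 0.1–1 mg/mL for 15, 60 and 240 minutes. Wash well, and include untreated beads and non-displaying yeast. Choose the gentlest treatment giving clear specific adhesion, then calculate replicate numbers from the variation between cultures on those beads.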